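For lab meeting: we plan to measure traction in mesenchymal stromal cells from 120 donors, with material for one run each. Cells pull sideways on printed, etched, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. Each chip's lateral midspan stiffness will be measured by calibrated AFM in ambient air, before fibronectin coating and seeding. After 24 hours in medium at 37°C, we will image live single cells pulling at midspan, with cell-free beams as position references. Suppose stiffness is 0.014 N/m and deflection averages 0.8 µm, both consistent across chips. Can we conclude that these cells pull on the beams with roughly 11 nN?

Your multiplication gives 11.2 nN, provided the beam the cell pulls has the stiffness the AFM measured. Calibrating laterally at midspan matches the loading direction and position, and cell-free references remove drift from a deflection that is comfortably resolvable.

Consider where that stiffness comes from, though. For a double-clamped beam, bending gives 192EI/L³, and your cross-section has a lateral I of about 0.066 µm⁴. Taking the modulus of IP-PDMS as roughly 15 MPa, a figure I am recalling, gives about 0.0006 N/m. Your value is some 25 times higher. Either etching has greatly stiffened the material, or the beam is behaving mainly as a taut string, plausibly because it shrank during fabrication. For a string, stiffness is 4T/L, implying about 250 nN of tension, or only 1% strain. Deflecting it by 0.8 µm adds about 0.03% strain, so nonlinear stretching is minor.

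After calibration, the beam is coated, immersed and warmed for a day. A thin fibronectin layer probably adds little bending stiffness, but anything that changes the beam's resting length acts directly on that 1%. With a typical silicone expansion coefficient, warming by 15°C on a rigid substrate could remove nearly half of it. Slight swelling, uptake of medium components or stress relaxation could remove more, taking the stiffness towards the much lower bending value.

Your controls would miss this. A reference beam stays straight while losing tension, until it actually buckles, and identically made chips would all shift together, so their consistency does not establish accuracy.

You therefore cannot yet conclude 11 nN, and there is a substantial risk that it overestimates the force, possibly severalfold. The size of the error depends on my assumed modulus and on swelling you have not measured. Before using any single-run donor material, measure lateral stiffness on coated, cell-free chips in medium at 37°C after 24 hours, and use that result to convert deflections to forces.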